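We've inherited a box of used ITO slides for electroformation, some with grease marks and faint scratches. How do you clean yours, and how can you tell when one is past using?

I'd use mild detergent, water and alcohol, then let a multimeter and a trial growth decide which to keep. Grease usually comes off, and faint scratches rarely matter.

Wipe off the grease first with lens tissue and isopropanol so it doesn't spread through the bath. Silicone vacuum grease comes off better with hexane or chloroform in the hood. Stand the slides in a rack and sonicate for about 10 minutes in warm 1% neutral detergent, rinse well, then sonicate for 5 to 10 minutes each in ultrapure water and isopropanol. Dry with nitrogen and store covered. Between routine runs, a gentle detergent wash followed by water and alcohol rinses is usually enough. Avoid abrasives, acids, piranha and long soaks in strong alkali, which damage ITO. If water still beads up in patches, repeat the degreasing. A few minutes of plasma or UV ozone helps with residual organics, but won't remove silicone.

To check the coating, touch the probes lightly about 1 cm apart at several positions, including where the clips attach. Only one face conducts, so flip any slide that seems dead. Expect tens to a few hundred ohms, depending on grade, with consistency mattering more than the exact value. Retire slides with dead areas, readings several times higher than their neighbours, cracks, flaking, or haze or browning that survives cleaning. A scratch matters if resistance jumps across it or it makes the chamber leak. If only the contact edge is worn, put copper tape with conductive adhesive on an intact area.

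Finally, grow plain DOPC or POPC in 200 mM sucrose at 10 Hz and about 1 V RMS across a 1 to 2 mm gap for two hours, ideally beside a new pair. Discard slides that repeatedly yield poorly. Since you don't know their history, leave dye out of this batch and check it in your fluorescence channels for inherited label.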